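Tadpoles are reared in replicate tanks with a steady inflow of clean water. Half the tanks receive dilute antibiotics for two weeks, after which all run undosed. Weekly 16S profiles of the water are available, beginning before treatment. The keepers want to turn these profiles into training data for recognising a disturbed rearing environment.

A water profile reflects bacterial growth, shedding from animals and removal by outflow. In a mixed tank of volume V with flow Q, the fraction of original water remaining after time t is exp(−Qt/V). One volume change daily leaves about 0.1% after a week. Dissolved drug and suspended cells leave with it, while attached communities stay.

Water can therefore plausibly lose its shift within a week while skin remains altered. Weak selection also acts gradually, so a low-dose shift may take two weeks to show. Labelling all post-dose water disturbed would create control-like positives and encourage false alarms.

Because shedding and growth could sustain a shift, and controls drift, labels must come from same-day comparisons. In training tanks, compute equal-depth Bray–Curtis distances and define

E = mean treated-to-control distance − mean control-to-control distance.

Label a date's treated samples disturbed when E clearly exceeds its baseline value and PERMANOVA, permuting whole tanks, agrees. Mark control-like sets "no detectable disturbance" and omit ambiguous ones. The timings come from limited fish evidence, so track E to establish them for tadpoles.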